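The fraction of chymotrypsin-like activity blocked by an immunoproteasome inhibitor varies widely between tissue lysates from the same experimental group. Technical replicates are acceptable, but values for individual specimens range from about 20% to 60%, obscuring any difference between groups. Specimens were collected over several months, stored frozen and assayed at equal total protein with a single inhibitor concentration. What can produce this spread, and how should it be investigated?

I would first suspect real differences in immune cell content or inflammation, although storage and assay background need excluding. Acceptable replicates only show that each lysate is measured consistently.

1. Specimens may differ in composition. Leukocytes, lymphoid tissue and interferon exposure all raise immunoproteasome content, while blood adds its own proteasomes. Blot for β5i, β5 and CD45, and standardise dissection and perfusion.
2. Storage and handling can dissociate 26S and PA28 complexes, changing which particles dominate the signal. Plot inhibition against storage time, thaw count and assay date, and prepare lysates together from tissue kept at −80°C.
3. Other proteases can cleave the substrate and dilute the apparent inhibition. Include 1 to 5 µM epoxomicin for every specimen, and calculate the blocked fraction from epoxomicin-sensitive activity only.
4. A single dose may sit on the steep part of the curve, where differences in proteasome content or drug binding matter. Titrate, choose a dose on the selective plateau, and fix the pre-incubation time. With ONX 0914, intermediate proteasomes containing β1, β2 and β5i may need more drug than full immunoproteasome, so in tissues such as liver, kidney or small bowel, check whether inhibition keeps rising up to the highest dose that spares standard 20S, and if so use that dose.

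The quickest test is to rerun three high and three low specimens on one plate, with a fresh inhibitor titration, epoxomicin controls and a parallel blot. If the values converge, the problem was the assay. If the spread persists and tracks the β5i to β5 ratio, it is biological, and you need more specimens or sorted cells. Either way, balance groups across plates and include a pooled reference lysate.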